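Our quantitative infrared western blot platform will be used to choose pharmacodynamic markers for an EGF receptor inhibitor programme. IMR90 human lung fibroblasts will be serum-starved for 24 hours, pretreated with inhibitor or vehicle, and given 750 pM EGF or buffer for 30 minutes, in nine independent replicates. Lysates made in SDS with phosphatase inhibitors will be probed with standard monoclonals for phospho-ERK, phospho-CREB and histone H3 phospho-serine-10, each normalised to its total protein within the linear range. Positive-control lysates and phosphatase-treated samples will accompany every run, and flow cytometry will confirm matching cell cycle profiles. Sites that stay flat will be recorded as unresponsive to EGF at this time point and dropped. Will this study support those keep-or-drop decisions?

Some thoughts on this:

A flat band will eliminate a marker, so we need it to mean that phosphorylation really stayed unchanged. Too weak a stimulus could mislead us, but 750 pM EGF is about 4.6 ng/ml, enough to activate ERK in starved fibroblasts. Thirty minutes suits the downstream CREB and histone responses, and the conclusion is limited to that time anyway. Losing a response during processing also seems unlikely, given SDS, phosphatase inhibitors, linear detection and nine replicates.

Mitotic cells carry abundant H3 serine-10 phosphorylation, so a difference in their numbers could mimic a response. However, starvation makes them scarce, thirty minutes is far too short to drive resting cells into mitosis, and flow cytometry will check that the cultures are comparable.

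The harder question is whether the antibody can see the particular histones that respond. Histone tails carry many modifications, and the residue next to serine 10 is a lysine that often bears methyl or acetyl groups. A monoclonal raised against a plain phosphopeptide need not tolerate either. Would our controls warn us? Any recognisable phosphorylated H3 would light up the positive lane and vanish with phosphatase, so both could pass while another pool went unseen.

Nothing in the set-up tells us which neighbour matters, and the answer comes only from limited experimental evidence. Dimethylated lysine 9 prevents many standard clones from binding, and tails carrying it can account for essentially all the detectable EGF response in starved fibroblasts. Findings differ from one laboratory to another, so our clone and cultures may or may not be affected.

The design is very likely adequate for ERK and CREB, but it could wrongly eliminate H3. We should add a peptide dot blot comparing phospho-serine-10 with and without lysine 9 dimethylation, and run a peptide-validated H3K9me2S10ph antibody alongside the standard one. If either signal rises with EGF, the site remains a candidate.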